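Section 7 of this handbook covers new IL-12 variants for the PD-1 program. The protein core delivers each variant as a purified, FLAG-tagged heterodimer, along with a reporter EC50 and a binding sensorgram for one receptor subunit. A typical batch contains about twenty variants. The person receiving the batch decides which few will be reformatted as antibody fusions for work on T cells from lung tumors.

1. Stain our dual-chain receptor line with unfused variants and wild type (10 pM to 1 µM, anti-FLAG detection). Subtract receptor-negative staining and recheck on activated T cells. This is the deciding measurement, because the core's data cannot show whether a variant still attaches to cells.
2. Keep poor cell binders that signal at high doses, trying p40 variants first. The antibody restores attachment, so variants that attach normally stand to gain little.
3. Build PD-1 and irrelevant-antibody versions, obtain full curves, and divide the irrelevant version's EC50 by the PD-1 version's. Always measure this, because step 2 has slim evidence behind it and attenuation does not forecast recovery.
4. Repeat with PD-1-negative reporters and with excess blocking antibody. Real targeting gains disappear in both.
5. Stimulate equal numbers of dyed PD-1-positive and undyed knockout activated T cells together for 30 minutes. A phospho-STAT4 gain over control restricted to dyed cells shows action on the anchored cell.
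6. Compare bead-calibrated PD-1-to-receptor ratios on reporters and tumor T cells, since engineered lines can misrepresent both proteins.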